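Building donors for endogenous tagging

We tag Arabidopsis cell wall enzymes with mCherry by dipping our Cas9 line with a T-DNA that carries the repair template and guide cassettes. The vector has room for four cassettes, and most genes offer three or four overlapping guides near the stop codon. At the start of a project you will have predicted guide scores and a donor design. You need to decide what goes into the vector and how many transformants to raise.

The main rule is to leave the spare positions empty when one guide works well.

1. Test each guide alone in our Cas9 line, measuring indels in about twenty transformants. Performance in an all-in-one vector may not carry over to this background.

2. Clone one cassette of the winner. Filling the vector feels like insurance, but with an efficient guide it may add no cutting and can cost you most of your precise knock-ins. This applies both to repeated copies and to different guides.

3. Keep separate tallies of junction-positive and precise plants. Call a plant precise only when primers outside both arms amplify the correct full-length allele. Junction rates can stay high while precise yield collapses, so they cannot rank constructs.

4. Stay with this construct if a few percent of transformants are precise. At that level, more cassettes risk making things worse.

5. If yield is poor, try the runner-up guide alone, three copies of the best, or four different guides. Extra cassettes can help at difficult loci, and are also worth considering when guides cannot be tested. You may reuse the U6 promoter, since repetition does not appear to cause silencing.

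6. Raise about 3/p transformants, where p is the precise rate. This gives a 95% chance of at least one event, so a rate of 2.5% calls for 120 plants. Using the junction rate would leave you short.

7. Grow the original construct beside any redesign. Check whether indels increased, and compare precise counts by Fisher's exact test, or by a trend test across cassette numbers. Counts will be small, so apparent winners may be due to chance.

This policy draws on few loci in one Cas9 background, and findings elsewhere are mixed. Treat the rates as rough guides, and use step 7 to check your own gene, especially if you change Cas9 lines.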